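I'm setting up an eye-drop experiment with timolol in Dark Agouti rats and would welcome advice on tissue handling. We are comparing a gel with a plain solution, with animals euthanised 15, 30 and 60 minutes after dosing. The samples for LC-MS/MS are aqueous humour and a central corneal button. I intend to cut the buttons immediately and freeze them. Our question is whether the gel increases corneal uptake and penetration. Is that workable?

Drugs that bind melanin can become so concentrated in pigmented tissue that a tiny fragment overwhelms the signal from an adjoining layer. This matters for retina, which clings to the pigment epithelium and comes away more cleanly after a short formalin fixation. Timolol does bind melanin, but your tissue is central cornea, which is unpigmented and has no pigmented layer attached. Fresh collection is right, and soaking the eye could wash out the drug you want to measure.

Immediately after euthanasia, rinse the surface briefly and blot it, so that leftover formulation is not counted as uptake. With the eye still in the orbit, withdraw about 10 µL of aqueous using a 30G syringe, keeping clear of the iris. Cut out the button, blot it, weigh it, and freeze both samples. Clean the instruments between eyes and handle both groups identically.

Assay against matrix-matched standards, then compare gel and solution at each time. The corneal values will describe uptake, and the aqueous values will indicate penetration.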